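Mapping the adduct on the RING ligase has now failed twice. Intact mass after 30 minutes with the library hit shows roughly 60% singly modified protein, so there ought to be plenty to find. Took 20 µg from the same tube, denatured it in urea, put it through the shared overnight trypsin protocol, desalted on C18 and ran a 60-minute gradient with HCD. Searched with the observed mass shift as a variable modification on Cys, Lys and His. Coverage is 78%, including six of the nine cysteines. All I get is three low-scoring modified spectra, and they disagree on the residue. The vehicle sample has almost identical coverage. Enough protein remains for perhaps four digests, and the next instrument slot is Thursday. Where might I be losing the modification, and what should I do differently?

You're most likely losing the adduct during workup. The shared protocol probably includes DTT, iodoacetamide and a night at pH 8 and 37 °C. DTT removes disulfide-linked adducts, while reversible Michael adducts can fall off after unfolding, letting iodoacetamide cap the site.

Alternatively, the site is on one of the three missing cysteines, or the adduct fragments in HCD or changes mass. Similar coverage doesn't distinguish these, since 40% of the protein was unmodified anyway.

1. Revisit the existing data first. Make carbamidomethyl variable, because a fixed setting can put the expected adduct mass off by 57 Da. Run an open search and look for compound-derived fragments and neutral losses. An unmodified peptide down about 60% against vehicle points to the site and suggests the adduct survived.
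2. If you can get intact mass before Thursday, test 1 to 2 µg each after urea alone, urea plus DTT, and overnight in digest buffer. That shows which step removes it.
3. Use two digests for a gentle treated and vehicle pair. Remove free compound so it can't label newly exposed cysteines, then denature in fresh 6 M urea with 10 mM NEM and 2 mM EDTA at pH 7 for 20 minutes, with no reductant or heating. Dilute below 1 M urea, digest with 1:10 trypsin for two hours, acidify, desalt and keep cold. Search with NEM as variable.
4. Prepare a second pair with chymotrypsin or Glu-C, whichever better covers the missing cysteines in silico. About 5 µg per digest is ample, so you can keep a reserve.
5. On Thursday, use an inclusion list of predicted modified peptides and stepped HCD, plus EThcD if available.

If the hit is a zinc-activated disulfide former like rabeprazole, free thiols can move the adduct before workup. In that case, label fresh protein for about ten minutes with 1 mM NEM already present. Zinc-bound cysteines largely resist NEM yet still capture such compounds. Your RING may be less protected, so check by intact mass that the adduct still forms, with roughly one NEM (125 Da) per non-coordinating cysteine.

If unfolding alone removes the adduct, try a quick pepsin digest at pH 2.5 on ice. Failing that, test cysteine mutants by intact mass, starting with those that don't bind zinc, since losing a zinc ligand can unfold the RING.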